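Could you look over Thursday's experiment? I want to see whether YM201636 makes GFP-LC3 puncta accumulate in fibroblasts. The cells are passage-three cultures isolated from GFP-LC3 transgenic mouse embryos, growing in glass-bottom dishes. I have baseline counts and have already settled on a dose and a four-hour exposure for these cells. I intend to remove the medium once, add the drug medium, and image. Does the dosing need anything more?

Your single exchange is fine. Extra preparation matters when a reporter has just been delivered with a transfection reagent, because the residue can precipitate YM201636. Such cultures need at least three washes in complete medium beforehand. Your cells inherited their reporter from the mouse, so that source of drug loss is absent.

On Thursday, warm enough complete medium for all the dishes and divide it in two. Mix your chosen dose into one half and an equal volume of DMSO into the other. Aspirate each dish, add the appropriate medium promptly, and return it to the incubator. Stagger the additions so that each dish reaches the microscope at four hours.

Keep acquisition settings fixed, pick fields without looking at the GFP channel, and count puncta per cell with the labels hidden. Compare drug with vehicle across independent cell preparations. When you write it up, remember that more LC3 puncta can reflect either increased formation or slower clearance, so a claim about autophagic flux would need its own assay.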